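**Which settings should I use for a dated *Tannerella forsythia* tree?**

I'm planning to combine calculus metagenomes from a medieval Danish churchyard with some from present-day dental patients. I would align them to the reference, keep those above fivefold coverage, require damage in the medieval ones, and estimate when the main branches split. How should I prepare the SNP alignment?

**Best answer:** Confirm each sample's species before aligning SNPs. Other Tannerella, including the widespread *Candidatus* T. abscondita, map to your reference and can pass both filters, so your deepest split could lie between species.

Assemble, then cluster with genomes from across the genus at 95% average nucleotide identity. Map each sample to *T. forsythia* alone, then competitively with *Ca.* T. abscondita and the *T. serpentiformis* group. If many reads switch and non-damage mismatches decline, flag mixtures and align each species separately. That correction's accuracy is still unmeasured, so date only unmixed samples that closely match *T. forsythia*.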